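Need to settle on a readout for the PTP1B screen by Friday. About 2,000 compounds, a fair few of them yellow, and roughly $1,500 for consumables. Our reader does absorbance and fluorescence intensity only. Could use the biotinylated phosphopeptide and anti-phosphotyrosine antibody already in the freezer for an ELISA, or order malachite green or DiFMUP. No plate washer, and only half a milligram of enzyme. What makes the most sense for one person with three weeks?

Go with DiFMUP in black 384-well plates. It needs no washing, uses very little enzyme, and lets you measure rates, which removes much of the interference from steady compound fluorescence. The ELISA means too much hand washing, while malachite green is an endpoint assay that consumes much more phosphopeptide.

At 320 compounds per plate, the screen takes seven plates, or fourteen in duplicate. Substrate and plates should fit your budget, though check price and delivery before Friday. At around 0.5 nM PTP1B in 50 µL, you'll use only micrograms of enzyme.

Start with 50 mM HEPES pH 7.0, 100 mM NaCl, 1 mM EDTA, 1 mM fresh DTT and 0.01% Triton X-100 to limit aggregation artifacts. Measure the Km and use DiFMUP near it, typically around 10 to 30 µM. Preincubate compounds at 10 µM for 15 minutes, with DMSO at 1% or less, then add substrate and read for 15 minutes at about 360 nm excitation and 455 nm emission. Adjust the enzyme to keep conversion below 10 to 15%. Include DMSO and no-enzyme controls on every plate, and aim for a Z' above 0.5. If vanadate is your reference inhibitor, omit EDTA, which binds it.

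Yellow compounds can absorb the excitation or emission light and look like inhibitors even in a kinetic read. Test every hit against the fluorescent product, DiFMU, and flag those that dim it. A fully reacted substrate mix works for this. Retest with catalase too, since redox cyclers generate peroxide in DTT and readily inactivate PTP1B.

Use the first week for optimization and a pilot plate, the second for screening, and the third for counterscreens and dose responses. Your freezer ELISA then becomes useful for confirming the best twenty or so on a peptide substrate, because the colored compounds are washed away before reading.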